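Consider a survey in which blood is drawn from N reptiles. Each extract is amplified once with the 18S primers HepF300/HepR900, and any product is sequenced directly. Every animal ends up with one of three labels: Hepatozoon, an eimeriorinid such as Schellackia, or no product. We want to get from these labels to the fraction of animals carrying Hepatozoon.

Start with H Hepatozoon and E eimeriorinid templates, multiplying by factors h and e per cycle. After n cycles, their ratio is roughly (H/E)(h/e)^n. Despite their intended target, these primers favor eimeriorinids, so the ratio shrinks until mixed and eimeriorinid-only infections can give identical traces.

An eimeriorinid read therefore leaves Hepatozoon unknown until hemogregarine-specific PCR, melt-curve qPCR or a gamont-positive smear settles it. With P positives and U unresolved animals, detected prevalence spans P/N to (P+U)/N. The preference rests on few observations and is unquantified, so measure it using known mixtures.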